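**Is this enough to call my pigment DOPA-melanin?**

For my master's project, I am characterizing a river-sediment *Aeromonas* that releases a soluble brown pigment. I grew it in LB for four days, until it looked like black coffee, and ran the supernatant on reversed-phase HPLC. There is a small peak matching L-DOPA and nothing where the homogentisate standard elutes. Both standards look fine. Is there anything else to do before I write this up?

**Best answer**

Yes, repeat it with supernatant taken at the very first hint of brown. Homogentisate can peak then and all but vanish within about half a day, although darkening continues for much longer. A four-day culture cannot exclude it. L-DOPA also turns up in unpigmented *Aeromonas*, so your peak does not identify the pigment. The evidence on timing is narrow, so check your isolate by adding samples no more than 12 h before and after onset. Spin down, acidify and freeze each one straight away, then look for homogentisate at 290 nm.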